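A peak near 96 kDa appears when plasma frozen for many months is separated by size. It contains apolipoprotein F that has slipped off low-density lipoprotein, even at −80 °C. Anyone assaying only the lipoprotein fractions underestimates what they originally carried.

Mouse blood can change much faster. Within two hours on ice, it can lose most of its plasma arginine and gain ornithine, probably because the enzyme arginase keeps working in the tube. In both cases, cold fails to stop one form turning into another.

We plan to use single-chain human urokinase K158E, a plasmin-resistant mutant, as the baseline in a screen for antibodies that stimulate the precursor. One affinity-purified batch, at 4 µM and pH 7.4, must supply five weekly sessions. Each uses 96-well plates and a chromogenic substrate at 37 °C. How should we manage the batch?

This stock also has weeks in which to convert. The precursor corresponds to arginine and two-chain enzyme to ornithine, so the baseline would climb and could obscure weak stimulation. Released apolipoprotein can be counted back into its original pool, but activated enzyme generates the very signal being screened, so prevent its formation.

Despite resisting plasmin, K158E can be cleaved after residue 158, apparently by urokinase itself. Unprotected, its activity can roughly triple in a month at 4 °C and pass for intrinsic activity.

1. Directly after purification and dialysis, store it in phosphate-buffered saline, pH 7.4, with 10 mM benzamidine.
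2. Just before each session, remove this inhibitor from one aliquot by size exclusion.
3. Assay immediately and discard leftovers.
4. Compare each antibody-free rate with that of fresh protein, since protection over weeks is unproven. Replace the batch if the rise exceeds replicate error.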